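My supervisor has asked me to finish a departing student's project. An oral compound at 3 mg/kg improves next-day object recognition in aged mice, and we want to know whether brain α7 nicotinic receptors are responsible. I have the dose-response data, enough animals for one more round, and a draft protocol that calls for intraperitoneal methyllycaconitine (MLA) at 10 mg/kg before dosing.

First I must measure how much brain α7 my blocker occupies. That MLA dose might cover just a sixth, raising the agonist requirement by only about 20%. I could spend my last cohort on an uninterpretable negative. Subcutaneous NS-6740 at 10 mg/kg should cover nearly everything. The evidence is limited and labs disagree, so I'll assay both.

I'll set aside four mice per treatment, including vehicle, dosed as for behavior. Forebrain homogenate gets 0.5–1 nM tritiated A-585539 for five minutes at 4°C before filtration, with excess MLA defining background. My percent occupancy is 100 × (1 − treated/vehicle specific binding). Varying the incubation will reveal dissociation.

Assuming NS-6740 passes, I'll confirm that it inhibits our compound's α7 currents and check shared targets, including 5-HT3A. It goes in 10 minutes ahead of our lowest dependable dose. I also need it to block a known agonist without itself shifting memory or exploration.

A vanished benefit would implicate α7. A surviving one would argue against channel activation, leaving knockouts to address other α7 signaling.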